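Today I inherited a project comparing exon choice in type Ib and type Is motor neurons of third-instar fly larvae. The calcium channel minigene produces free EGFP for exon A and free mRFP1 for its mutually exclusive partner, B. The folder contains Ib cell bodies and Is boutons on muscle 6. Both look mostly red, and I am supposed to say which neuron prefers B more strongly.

Boutons could look more B-biased simply because they are boutons, even with diffusible fluorophores. That tendency is documented for just one gene, so I will measure its size here. I need both compartments from both neurons, and will compare only matching ones.

I also need the color-swapped line. Per compartment, calibrated B:A is sqrt(R1 × R2), where R1 is our red/green and R2 is the swapped line's green/red. If log2(bouton B/A divided by soma B/A), averaged over larvae, keeps its sign in both lines, the shift follows the exon. A reversal points to color.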